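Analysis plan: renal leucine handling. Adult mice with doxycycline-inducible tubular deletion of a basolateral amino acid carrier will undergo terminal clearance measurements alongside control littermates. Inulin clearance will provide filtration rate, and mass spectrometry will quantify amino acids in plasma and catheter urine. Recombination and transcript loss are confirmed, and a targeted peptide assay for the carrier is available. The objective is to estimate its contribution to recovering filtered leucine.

Timing. Clearance will be measured on days 35–36, with a later session held in reserve. A stable carrier can remain in tubular cells for weeks after its transcript disappears. Measuring at two weeks could therefore test a largely intact cortex and bias the effect toward zero, however precise the instrument.

Induction. Both genotypes will drink 2 mg/mL doxycycline in 2% sucrose during days 0–10 and 28–30. Age at induction will be matched across all groups.

Pilot. Kidneys sampled near weeks two, four and five will determine the final date. This is necessary because the default rests on sparse evidence from a single transporter, with no established minimum wait or separate benefit of the booster.

Protein criterion. Carrier peptides will be quantified in separate cortical and medullary membrane fractions. Depletion will equal 1 − (mean normalized knockout abundance/mean normalized control abundance), with a target of about 90% in cortex. Whole-kidney values will not qualify, because medullary loss can disguise retention where most amino acids are recovered. Co-staining with B0AT1 will locate any remaining proximal tubule protein. These checks will be repeated in the clearance animals.

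Dietary load. Each genotype will be randomized to isocaloric 18% or 40% casein by day 28, since reserve transport may conceal impairment at normal intake. From day 32, food will be offered for 16 hours from lights-off, and procedures will start at a fixed time.

Outcomes. Fractional excretion will equal (urine concentration × urine flow)/(plasma concentration × filtration rate). Log-transformed values will be modelled by genotype, diet and their interaction. The primary contrast will be leucine excretion between genotypes on high protein. All other amino acids will be reported to capture effects on cooperating exchangers.

Interpretation. If cortical depletion misses the target, a small effect will be reported as inconclusive, regardless of mRNA loss. Unchanged plasma concentrations will not count as evidence of intact reabsorption.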